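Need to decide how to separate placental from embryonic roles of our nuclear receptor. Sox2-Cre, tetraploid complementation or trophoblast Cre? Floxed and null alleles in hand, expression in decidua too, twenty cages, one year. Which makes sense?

I'd use Sox2-Cre. It deletes throughout the epiblast while sparing trophoblast, uses your existing alleles and fits your cages and year. Cross Sox2-Cre/+; null/+ males to flox/flox females, which gives one quarter conditional mutants in mothers with normal decidua. Keep Cre paternal, because maternal Cre deletes even in offspring that don't inherit it, trophoblast included.

Compare these with full nulls. Rescue points to an extraembryonic requirement, usually trophoblast, while a persisting defect points to the epiblast. Remember that fetal placental vessels are also deleted, whereas yolk sac endoderm is spared. Confirm deletion in the embryo and retention in trophoblast by staining sections, since decidua contaminates placental lysates.

Your full nulls will have heterozygous mothers, whose decidua might affect the whole litter. To check, compare their wild-type littermates with embryos from concurrent wild-type × wild-type matings in the same colony. If they differ, report both baselines, since apparent rescue could partly reflect the mother.

Allow four months to import and breed studs, five for timed matings and three for analysis. About six cages for stocks, four for studs and ten for females should yield six to eight litters per key stage.

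Trophoblast Cre is the follow-up to test whether placental loss is sufficient, but drivers can be mosaic or restricted, and Tpbpa-Cre misses labyrinth syncytiotrophoblast. Tetraploid complementation largely repeats the Sox2-Cre test, so use it only if deletion is incomplete and a core does it routinely. If you suspect a decidual role, test that separately with Pgr-Cre mothers.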